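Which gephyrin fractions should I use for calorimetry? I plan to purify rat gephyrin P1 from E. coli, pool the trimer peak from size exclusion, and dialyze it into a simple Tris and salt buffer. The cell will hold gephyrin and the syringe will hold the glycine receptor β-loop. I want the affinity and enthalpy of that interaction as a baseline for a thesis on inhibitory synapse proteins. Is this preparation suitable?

Yes, the trimer pool is suitable for this titration.

The case where that choice causes trouble is reconstitution with SH3-lacking collybistin. There, trimers without lipid form no complex visible by size exclusion, so you would keep the higher oligomers or add Folch brain lipids. Your only binding partner is the glycine receptor β-loop, which trimers bind in plain buffer. You have no reason to change pools or introduce micelles.

Put your effort into ordinary calorimetry practice. Dialyze both partners against the same buffer, using a membrane that retains the loop, because a mismatch produces heat of its own. Spin the samples, degas them if your instrument requires it, and measure their concentrations after dialysis. State whether the gephyrin concentration refers to monomers or trimers, since that affects the fitted stoichiometry. Run a blank titration of loop into buffer, subtract the dilution heats, and inspect the residuals when choosing a binding model. Report the buffer and temperature alongside the enthalpy.

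Pool the trimers and run the experiment as you planned.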